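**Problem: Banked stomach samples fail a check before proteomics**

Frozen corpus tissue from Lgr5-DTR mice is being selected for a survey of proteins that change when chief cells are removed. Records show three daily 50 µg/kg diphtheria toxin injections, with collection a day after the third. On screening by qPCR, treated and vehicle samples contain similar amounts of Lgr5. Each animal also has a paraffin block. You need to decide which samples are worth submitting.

Bulk RNA signal reflects both cell number and transcripts per cell. Surviving gland and isthmus cells apparently raise Lgr5 enough to hide even near-total chief cell loss, and in situ hybridization detects that induction too.

Section the blocks and immunostain for the chief cell marker gastric intrinsic factor (GIF). Calculate depletion as 1 − (GIF+ cells per gland ÷ vehicle mean). Submit samples whose basal GIF+ cells have nearly vanished, provided controls keep theirs. Support for this masking is thin and varies between labs, so check your Lgr5 values against the counts.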